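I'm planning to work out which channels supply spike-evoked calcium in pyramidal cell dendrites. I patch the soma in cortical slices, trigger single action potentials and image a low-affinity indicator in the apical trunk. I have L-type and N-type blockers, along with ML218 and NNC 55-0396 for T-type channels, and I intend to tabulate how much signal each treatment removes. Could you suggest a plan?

Those percentages approximate channel shares only if block is selective and the dendritic spike stays constant. In mouse layer-5 proximal dendrites, your T-type mixture can lower the spike, while N-type block can broaden it through lost BK potassium current, increasing calcium. Reports are mixed, so test your preparation.

1. Image voltage at your calcium site with each treatment, comparing spike height and width in 8–10 cells.
2. If the spike shrinks, leave that share unresolved and try a chemically unrelated blocker.
3. If it widens early or calcium rises, apply 1 μM iberiotoxin first, add the blocker, and calculate 1 − both/iberiotoxin.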